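Storage solution is meant to keep fish sperm usable until eggs are ready. In sole, adding it even a few minutes after collection costs motility, probably because urine in the semen has already begun activating the cells. The solution therefore goes into the syringe beforehand. Change starts as soon as a material is obtained, so preservation must start then too.

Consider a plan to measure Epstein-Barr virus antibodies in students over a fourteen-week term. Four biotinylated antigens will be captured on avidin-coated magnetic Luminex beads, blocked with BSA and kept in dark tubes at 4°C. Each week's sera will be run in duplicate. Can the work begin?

The plan leaves a perishable component waiting. The antigens stand where the sperm did, although their timescale is weeks and their chemistry different. Refrigerated biotinylated antigens are particularly liable to drift, probably through instability. Whereas motility declines, bead signals can go either way, so a student with constant antibodies could appear to gain some and lose others.

One amendment is needed. Coupled beads, including avidin-captured ones, survive a single freeze-thaw in ordinary storage buffer, so divide them into single-run portions and put them at −80°C immediately after blocking. Verify next day that thawed and refrigerated portions give matching serum titrations. Allow up to six months frozen, a limit based on one laboratory's experience, and monitor each antigen with freshly thawed control serum on every plate.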